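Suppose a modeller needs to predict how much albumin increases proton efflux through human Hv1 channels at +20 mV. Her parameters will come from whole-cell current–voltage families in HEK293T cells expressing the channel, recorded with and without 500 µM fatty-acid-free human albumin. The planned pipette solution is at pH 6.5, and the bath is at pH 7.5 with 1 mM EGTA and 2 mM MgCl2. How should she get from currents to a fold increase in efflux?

Efflux in moles per second is I/F, where F is Faraday's constant. Current follows I = G(V − Vrev), where Vrev is the reversal potential. Conductance follows G = Gmax/[1 + exp((V½ − V)/k)], with midpoint V½ and slope factor k. At equal driving force, the fold increase is therefore G(albumin)/G(baseline) at +20 mV.

That ratio depends on where the baseline curve sits. Bath EGTA moves human Hv1's midpoint roughly −40 mV in HEK293T cells and conceals albumin's similarly sized shift. Her model would therefore understate the stimulation.

She should record both families without chelator, in 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, fit each curve, and take the ratio.

"How much can I trust that bath," she asks, "and what if the curve still won't move?"

It reliably reveals albumin's shift in these cells, although the shift alone cannot say whether binding or trace-metal removal causes it. If nothing moves, check the albumin stock and solutions, remake whichever is faulty, and record again before fitting the model.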